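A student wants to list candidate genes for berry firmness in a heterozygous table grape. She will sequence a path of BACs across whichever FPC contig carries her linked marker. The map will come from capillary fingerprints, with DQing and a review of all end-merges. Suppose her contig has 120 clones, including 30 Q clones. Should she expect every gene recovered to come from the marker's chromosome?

**Could genes from another chromosome appear?**

Yes. Grapevine chimeras can arise before end-merging and stay Q-rich after DQing, so reviewing merges misses them.

**Would surviving a rebuild at 1e-60 clear her contig?**

No. Most such chimeras survive that too.

**What should she do about its 25% Q clones?**

Findings vary among labs, so before prioritizing by Q fraction she should check whether her contigs at 20% or above are chimeric more often than low-Q ones with similar sizes and anchor counts. Regardless, she should place independent markers along this contig and split only where they confirm different chromosomes.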